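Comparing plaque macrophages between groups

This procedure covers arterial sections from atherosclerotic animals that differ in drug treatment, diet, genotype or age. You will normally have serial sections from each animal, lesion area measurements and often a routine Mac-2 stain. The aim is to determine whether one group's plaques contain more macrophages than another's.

1. Quantify total macrophages with CD68 (RAM11 for rabbits). Mac-2 labels just the galectin-3-positive subset, whose share shrinks with plaque progression and grows with statins or cholesterol withdrawal. It can therefore mask or reverse a real difference.
2. Add galectin-3 and nuclear stains, and count throughout the plaque on three to five sections per animal, because selected fields may be unrepresentative.
3. Report each animal's double-positive count divided by its total macrophage count as a second endpoint. This keeps changes in expression distinct from changes in abundance.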